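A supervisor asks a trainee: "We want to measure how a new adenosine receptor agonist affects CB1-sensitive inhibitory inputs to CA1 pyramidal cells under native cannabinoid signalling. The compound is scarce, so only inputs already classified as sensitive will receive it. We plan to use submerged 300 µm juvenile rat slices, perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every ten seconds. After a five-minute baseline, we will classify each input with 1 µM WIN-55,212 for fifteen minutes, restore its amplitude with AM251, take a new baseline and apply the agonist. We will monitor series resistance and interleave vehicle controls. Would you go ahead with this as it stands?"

Most of the recording conditions look sound to me. Fast perfusion at 32 °C should keep a submerged 300 µm slice well oxygenated, glutamate receptor blockade isolates monosynaptic inhibition, and stimulation every ten seconds should cause little depression. Minimal stimulation is noisy, but averaging helps, and your series resistance monitoring and vehicle controls cover drift during a long recording.

My concern is the state of the synapse when you take the second baseline. WIN is lipophilic and washes out of slices poorly, and AM251 restores the response by blocking CB1 receptors. It also persists in tissue and acts as an inverse agonist. The amplitude may therefore return to its starting value while the terminal can no longer respond normally to endocannabinoids, and any tonic CB1 activity has been removed.

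That bears directly on your measurement. Adenosine A1 and CB1 receptors both couple to Gi/o and can converge on presynaptic calcium channels, so blocking CB1 could change the apparent effect of your compound. Any action through altered endocannabinoid release would be hidden altogether. The vehicle controls cannot reveal this, because they will have received WIN and AM251 too. You would obtain a controlled measurement of the agonist under CB1 blockade.

Applying the agonist first and classifying afterwards would avoid that problem, but would spend scarce compound on insensitive inputs. Depolarization-induced suppression of inhibition lets you classify first. Stepping the pyramidal cell to 0 mV for a few seconds releases its own endocannabinoids and suppresses CB1-sensitive inputs, which typically recover within a minute or so.

I would not go ahead as written, because the classification removes the native signalling you want to study. I would classify by depolarization instead, averaging several trials because you will sample each brief suppression only a few times, and keeping calcium buffering in the pipette low enough to permit it. After recovery, you can take the baseline and apply the agonist, using a fresh slice for each recording.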